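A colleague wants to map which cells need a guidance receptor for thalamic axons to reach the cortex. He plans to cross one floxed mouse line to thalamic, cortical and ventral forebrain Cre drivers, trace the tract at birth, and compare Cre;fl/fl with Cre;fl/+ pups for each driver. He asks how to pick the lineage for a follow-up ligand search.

Most people would pick whichever driver gives the worst misrouting. Yet an allele that fails by itself would implicate every driver. One cassette-free floxed Lhx5 allele disrupts the mouse forebrain without Cre, while still making RNA. He should therefore trace Cre-negative fl/fl and wild-type littermates too, and stain for receptor protein during axon outgrowth. If these homozygotes match the conditional mutants, and PCR excludes an inherited deletion, this line cannot locate the requirement. If their protein and tracts are normal, he should pursue the lineages where deletion misroutes axons.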